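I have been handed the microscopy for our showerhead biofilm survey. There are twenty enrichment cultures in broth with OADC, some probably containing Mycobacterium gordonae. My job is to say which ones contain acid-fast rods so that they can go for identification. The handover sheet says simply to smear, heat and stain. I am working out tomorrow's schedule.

I need an empty slide to mean something, and heated broth films wash off too easily for that. The albumin from OADC will only glue the cells down well once it has also had UV-C.

I will dry thin smears, give them 2 hours at 65°C, then expose them bare and face up in the crosslinker for 10 minutes at 3.5 mW/cm² before staining. My fallback is at least 4 hours under the closed cabinet's germicidal lamp. Since UV can weaken staining, I will check sparse enrichments against shielded duplicates.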